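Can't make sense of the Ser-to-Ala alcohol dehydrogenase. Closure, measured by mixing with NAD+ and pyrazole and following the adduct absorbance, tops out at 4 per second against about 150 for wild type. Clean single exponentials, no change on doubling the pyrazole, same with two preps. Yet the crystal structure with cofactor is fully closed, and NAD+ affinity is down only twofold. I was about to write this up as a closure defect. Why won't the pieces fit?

Your 4 per second is probably the rate of adduct formation rather than closure. The absorbance appears only once bound pyrazole loses a proton and bonds to NAD+, a first-order step that extra pyrazole cannot accelerate. If your serine is Ser48 or its equivalent, you have removed part of the proton relay, so the enzyme could close normally and form the adduct slowly. That fits the structure and affinity, but needs checking.

1. Follow tryptophan quenching (excite at 295 nm, collect around 330 to 340 nm) with chemically different traps, alongside wild type. Start with 2 µM sites, varying NAD+ (0.05 to 1 mM) and trifluoroethanol (4 to 30 mM), which forms no adduct. Compare caprate, which is already ionized, and NAD+ alone. Closure that precedes trapping must have the same rate constants with every trap, so a limiting rate far above 4 per second argues strongly against closure being the bottleneck. Try NADH too, since closure with NAD+ is itself coupled to deprotonation.
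2. Repeat the pyrazole experiment from pH 7 to 9, and in D2O at equivalent pL. Acceleration at high pH and an isotope effect of two or more would support limiting proton transfer, though neither proves it alone.
3. If fluorescence gives 4 per second with every trap, slow closure becomes credible again. A crystal shows only the endpoint, and slowing both closing and opening could preserve affinity.

Estimate closure constants by globally fitting the fastest trap's traces, and call them model-dependent, since even that trap may partly limit the rate. Until then, describe your result as a roughly 40-fold decrease in the limiting rate of adduct formation.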